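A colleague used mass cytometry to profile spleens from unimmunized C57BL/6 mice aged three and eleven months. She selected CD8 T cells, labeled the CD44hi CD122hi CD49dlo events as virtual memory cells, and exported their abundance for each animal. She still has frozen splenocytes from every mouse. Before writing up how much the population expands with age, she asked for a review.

Those events include Ly49+ regulatory CD8 cells, which peak near her older age and would inflate the gain. Unlike virtual memory cells, they later decline and seem not to require T-bet, so their contribution cancels across neither ages nor genotypes. She should stain the frozen cells with metal-tagged anti-Ly49 clone 14B11 added, divide each animal's gate, and count only Ly49− events as virtual memory, reporting Ly49+ events separately. Because other laboratories report mixed results, she should also verify that Helios is enriched in her Ly49+ subset.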